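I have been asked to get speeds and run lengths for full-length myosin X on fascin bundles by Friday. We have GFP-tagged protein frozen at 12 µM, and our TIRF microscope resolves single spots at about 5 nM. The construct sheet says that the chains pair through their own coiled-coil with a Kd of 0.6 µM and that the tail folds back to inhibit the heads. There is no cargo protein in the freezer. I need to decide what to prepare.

Most people would first calculate the dimer fraction at 5 nM, get under 2%, and order a zippered construct. But that is the equilibrium value. My stock is about 85% dimer, and those pairs need time to separate, so I could start with fifty times the predicted number.

How long will they last? Kd alone cannot tell me, and an off-rate based on a guessed on-rate is too uncertain to cancel anything. The folded tail does not stop me either, because an active minority is enough. Freshly diluted myosin X can give plenty of runs without cargo.

I will check that the GFP is strictly monomeric and away from the tail, and keep the stock concentrated. Once the bundles are down and in focus, I will dilute to 5 nM in buffer with 1 mM ATP, load at once, and record at 5–10 frames per second. Every chamber gets its own dilution.

Slow dissociation is likely but unproven, so I will count runs against time in unbleached fields and also load an aged dilution. Fewer runs there would support it.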